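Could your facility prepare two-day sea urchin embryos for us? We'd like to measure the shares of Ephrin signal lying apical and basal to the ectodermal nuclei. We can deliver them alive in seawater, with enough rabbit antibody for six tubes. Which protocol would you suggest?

You'll be calculating proportions from whatever survives preservation, and uneven losses inflate the share that stays put. Even resin embedding can be selective, abolishing collagen's X-ray peaks in muscle for unexplained reasons while sparing the filament peaks. In your embryos the vulnerable side is basal, so Ephrin would look falsely apical.

Most of its signal sits on basal projections called cytonemes. These disappear in methanol and in seawater or ordinary buffered formaldehyde, though the ectoderm stains handsomely. We'll preserve them by fixing drained embryos for 20 minutes in at least 20 volumes of PEM fixative, starting with 4% formaldehyde, 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. We'll check the projections with phalloidin before opening your antibody.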